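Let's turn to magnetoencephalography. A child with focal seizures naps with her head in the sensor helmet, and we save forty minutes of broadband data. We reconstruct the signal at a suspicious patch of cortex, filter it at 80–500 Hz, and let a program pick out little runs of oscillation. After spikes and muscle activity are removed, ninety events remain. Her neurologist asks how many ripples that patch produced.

You can't say ninety yet. The shorter a burst is, the wider its spectrum, whatever sensor records it. A powerful burst at 68 Hz can therefore spill through even a sharp filter, and what emerges looks like a ripple. So go back to the unfiltered source signal, deal with mains interference, and compute the spectrum at each event's strongest moment. Look for the peak from about 60 Hz upward, because starting at 80 would conceal it again. Anything peaking under 80 goes in its own gamma column, and the neurologist gets both counts.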